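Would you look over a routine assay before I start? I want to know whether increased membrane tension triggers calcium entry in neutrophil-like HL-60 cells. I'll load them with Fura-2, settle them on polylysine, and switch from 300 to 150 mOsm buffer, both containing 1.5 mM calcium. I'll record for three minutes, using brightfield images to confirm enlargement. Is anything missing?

People usually ask whether the external calcium gets diluted, but you have matched it in both buffers.

I'm more concerned that enlargement is your only evidence of a mechanical load. A corrugated sheet can spread a long way by losing its corrugations, while the pull within it barely changes.

Your cells have something like 100% extra membrane in their ridges, and even twice the volume would call for only about 60%. A flat calcium trace could persuade you that they lack a tension response, when none was tested. A spike could equally come from another consequence of the shock.

At this dilution, they can become nearly twice as large without a detectable increase in tether force, probably because the ridges smooth out. Small or brief rises remain possible, and the evidence across labs is inconsistent, so see what yours do.

On polylysine, pull tethers from the same cells before the switch and during those three minutes, and do likewise for a 300-to-300 mOsm exchange. Gather enough pairs to resolve the smallest rise you care about. If force holds steady, lower the osmolarity stepwise until it rises, watching for dye leakage, and record calcium under that condition.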